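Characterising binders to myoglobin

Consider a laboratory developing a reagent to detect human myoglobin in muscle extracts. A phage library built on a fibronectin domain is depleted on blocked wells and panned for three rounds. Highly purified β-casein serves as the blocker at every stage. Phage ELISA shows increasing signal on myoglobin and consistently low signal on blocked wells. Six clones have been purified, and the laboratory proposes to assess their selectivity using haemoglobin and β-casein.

The choice of controls depends on where relatives of the target occur. Complex blockers such as milk and serum sometimes contain one, as milk contains the lysozyme homologue α-lactalbumin. Depletion cannot be trusted to remove all clones that recognise such a relative, so it must be tested directly in purified form.

In this selection the blocker is purified β-casein, a largely disordered protein related to myoglobin by neither sequence nor fold. It supplies no homologue. Priority therefore goes to relatives in the intended samples. Muscle extracts contain residual blood, and haemoglobin subunits share the globin fold, so the proposed panel is the right one. The work proceeds in the usual way.

1. Record the blocker and the paired ELISA readings for each round. The low background here gives no sign that casein binders have accumulated.
2. Immobilise myoglobin and human haemoglobin under comparable conditions, so that both are measured in the same orientation.
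3. Titrate every clone against both. Twofold steps from about 0.08 to 10 µM suit micromolar or somewhat tighter binders. Add lower concentrations if the responses saturate.
4. Test β-casein at the top concentration as the unrelated protein encountered during selection. If space permits, include an unrelated protein of similar charge to myoglobin.
5. Repeat the panel with the unselected fibronectin domain to determine whether any binding was already a property of the scaffold.
6. Fit both titrations with one model and calculate selectivity as Kd(haemoglobin)/Kd(myoglobin). Treat a Kd above the highest concentration as approximate.

A ratio close to one indicates no discrimination. Haemoglobin binding with negative casein and scaffold controls suggests an epitope shared between the globins, while binding to unrelated proteins suggests stickiness. Oligomeric binders on dense surfaces yield apparent affinities that may change if the assay is reversed. Clones that strongly prefer myoglobin and pass the other controls can advance to testing in extracts.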